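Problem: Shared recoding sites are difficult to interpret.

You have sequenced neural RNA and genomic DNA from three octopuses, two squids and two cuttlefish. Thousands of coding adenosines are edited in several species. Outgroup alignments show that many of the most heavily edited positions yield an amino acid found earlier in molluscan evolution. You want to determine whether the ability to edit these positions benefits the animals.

This pattern arises when a genomic G becomes A and editing recreates the old residue. Editing might be patching a harmful change, or it might supply a useful mixture. Both require G to be tolerated, so discarding restorative sites cannot separate them. Keep everything and test each ancestor-to-descendant path as follows.

1. Call ancestral editing from two other species, at least one descending from the ancestor, and average their levels. Exclude the tested descendant here and from conservation filters, because substitution to G erases editing.
2. Count nonsynonymous and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw).
3. Suppose every site simply prefers A or G, weak sites prefer A, and stronger unwanted editing is purged at least as efficiently. At most NA = S × Nw/Sw strong sites then prefer A, and at least NG = N − NA prefer G.
4. Measure background nonsynonymous and synonymous A-to-G rates (RN, RS) at ancestral adenosines retained in two other species.
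5. Compare observed replacements at strong recoding sites with the minimum, NA × RN + NG × RS.
6. Simulate repeatedly, drawing editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below the observation.
7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches the observation.

Labs disagree, for unresolved reasons, on whether ancient coleoid recoding sites become G less or more often than synonymous edited sites. Vary species sampling and the ancestral calling rule one at a time. Also try other trees and thresholds. Edited genes may evolve slowly, so recompute backgrounds within them, over 200 bases from recoding sites.

Overlapping paths are not independent, and short branches or small sets lack power. A deficit supports adaptation among shared, strong sites as a group, without establishing it for individual, weak or species-specific sites.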